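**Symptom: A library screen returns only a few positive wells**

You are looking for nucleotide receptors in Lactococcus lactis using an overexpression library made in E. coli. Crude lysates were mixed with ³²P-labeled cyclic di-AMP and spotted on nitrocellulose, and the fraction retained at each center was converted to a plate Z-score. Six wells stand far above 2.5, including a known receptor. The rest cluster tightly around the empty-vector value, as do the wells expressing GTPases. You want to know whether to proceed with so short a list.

**Action:** Most people would first retest the six wells and check specificity on those alone, and that is the right course here.

**Cause to rule out:** A short list can mislead when the probe is pppGpp. GTP-binding proteins in lysates capture that probe, and overexpressed ones can broaden the plate distribution until a selective binder falls under the cutoff. In that case, the entire library is run with and without 100 µM unlabeled GTP, and hits from either run are kept.

Your probe is cyclic di-AMP, which ordinary GTP sites do not recognize. The baseline readings of your GTPase wells agree with this. Added GTP would have no such background to remove, so another full pass would use up lysate for little benefit.

**Next steps:** Verify the six inserts and repeat the assay with fresh lysates. Challenge each reproducible hit with excess unlabeled cyclic di-AMP and, separately, with unrelated nucleotides. Purify the proteins that show specific competition and measure their binding curves. Report them as the receptors detected, since any expression library can miss proteins that fold poorly.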